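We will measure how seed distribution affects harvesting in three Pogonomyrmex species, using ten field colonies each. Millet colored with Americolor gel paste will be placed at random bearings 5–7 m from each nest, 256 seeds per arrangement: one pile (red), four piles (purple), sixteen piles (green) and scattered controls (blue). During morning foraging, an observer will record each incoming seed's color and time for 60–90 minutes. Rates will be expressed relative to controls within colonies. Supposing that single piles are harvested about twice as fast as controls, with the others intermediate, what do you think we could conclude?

I notice that color always travels with arrangement, so dividing by the blue controls cancels colony activity but leaves any dye effect. Could that be twofold? The observer would have to miss about half the blue seeds while catching the red ones, which seems unlikely for brightly dyed millet in daylight. Alternatively, the ants would need a strong preference among food colorings on the same attractive seed, with purple and green also falling between. Some bias is possible, but recruitment and repeated visits to piles explain that gradient more naturally. Offering an evenly mixed pile would cheaply measure it.

I also wonder about placement, since a single pile may land on or off a foraging trail while scattered seeds sample more ground. That could matter greatly for one colony, but random bearings across thirty make it mainly noise, provided undiscovered piles stay in the analysis.

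I would conclude that these ants harvest clumped seeds faster, by roughly twofold for a single pile at 5–7 m, with dye unlikely to explain much of the difference. The counts alone would not distinguish nestmate recruitment from individuals returning to a rewarding spot.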